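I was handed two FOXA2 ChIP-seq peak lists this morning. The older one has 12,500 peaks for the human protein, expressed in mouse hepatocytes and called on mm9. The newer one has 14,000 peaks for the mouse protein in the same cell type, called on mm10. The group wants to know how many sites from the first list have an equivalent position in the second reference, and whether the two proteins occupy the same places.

Intersecting these files directly would give me false overlaps and false differences, because their coordinates differ. Is liftOver enough to fix that? Between the human and mouse genomes, its chains miss real orthologous regions, and I would check failures against an independent multispecies alignment. Here only the protein is human. Both lists describe mouse DNA, so there is no species divergence for an aligner to struggle with. I will run the ordinary mm9 to mm10 liftOver, note how many peaks fail to convert, and intersect the rest with the newer list.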